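**Background.** Yeast rescue is meant to identify phosphate transporters. A candidate gene goes into cells lacking their own transporters, and growth counts as success. Weak transporters can be missed, probably because they must meet the whole phosphorus demand. A little organic phosphorus can let their contribution show.

Fluorescent reporter cells are meant to detect seeds of aggregated α-synuclein in brain extracts. Some stay blank with extracts known to contain aggregates, possibly because the cells divide faster than new clumps build up. In each method, the activity is visible only if it also clears an unrelated hurdle.

**Exercise.**

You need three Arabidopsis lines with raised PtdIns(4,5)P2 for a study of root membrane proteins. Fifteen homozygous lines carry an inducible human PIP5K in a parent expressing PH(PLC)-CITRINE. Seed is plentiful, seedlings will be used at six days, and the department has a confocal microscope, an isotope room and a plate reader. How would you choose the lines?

**Solution.** The built-in sensor invites a quick look, but it brings a hurdle of its own. Lipid synthesis corresponds to transport or seeding, while holding the sensor at the membrane corresponds to growth or lasting clumps. A shortlist based on images could therefore omit the best producers.

In Arabidopsis roots, PH(PLC)-CITRINE can indeed stay cytosolic when the induced kinase has raised PtdIns(4,5)P2 massively. Why is not known. Unlike the yeast assay, this one has no suitable supplement: brefeldin A can reveal weak recruitment, but disrupts trafficking.

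Measure lipids in all fifteen lines and the parent. Give at least three replicates of three seedlings, induced and mock, 10 µCi of ³²P-orthophosphate each for about 20 hours. After thin-layer chromatography, express PtdInsP2 and PtdInsP as fractions of labelled phospholipid. Choose lines with parent-like mock values and the clearest reproducible increases in PtdInsP2 and its ratio to PtdInsP. For additional evidence, introduce PH(FAPP1) in another colour and look for this PtdIns4P sensor to leave the membrane.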